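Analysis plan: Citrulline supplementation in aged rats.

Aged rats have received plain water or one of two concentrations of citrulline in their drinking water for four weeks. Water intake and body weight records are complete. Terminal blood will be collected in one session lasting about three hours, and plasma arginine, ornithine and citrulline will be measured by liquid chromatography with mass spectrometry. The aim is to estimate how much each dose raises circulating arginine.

The primary analysis will use promptly separated plasma. In mice, holding whole blood on ice for about two hours can leave arginine below 20 µM and ornithine above 150 µM, probably through arginase activity. Chilling, EDTA and a clean draw do not ensure protection. That evidence is preliminary and does not establish the rate in rats, but a comparable loss could conceal the response to supplementation.

1. One operator will draw blood into EDTA, and another will centrifuge each tube immediately at the same station. Tubes will not accumulate for a shared spin.

2. Plasma will be removed, quick-frozen and stored at −80°C, with the interval from draw to freezing recorded. Because plasma also contains arginase, the laboratory will deproteinize it promptly on thawing.

3. Any unavoidable hold will be validated beforehand. Blood from several rats per dose will be divided between immediate separation and the longest anticipated hold. The hold will be permitted only if the paired difference is small relative to the smallest dose effect of interest.

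4. Individual results will be reviewed before averaging. Very low arginine with high ornithine and a roughly unchanged sum will be flagged. Arginine/(ornithine + citrulline) will be compared within dose groups, since supplementation affects this ratio and mouse reference values may not apply.

5. Alanine aminotransferase and plasma arginase activity will be measured, because liver injury could make identical delays affect groups differently. Normal results will not be taken as proof of preservation.

6. Held samples will not be reported as circulating concentrations unless validated against promptly processed ones. No fixed correction will be applied, as conversion can vary among tubes. Collection will be repeated if too few valid samples remain.

7. Each dose will then be compared with the control, and mean differences will be reported with confidence intervals, processing times and exclusions.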